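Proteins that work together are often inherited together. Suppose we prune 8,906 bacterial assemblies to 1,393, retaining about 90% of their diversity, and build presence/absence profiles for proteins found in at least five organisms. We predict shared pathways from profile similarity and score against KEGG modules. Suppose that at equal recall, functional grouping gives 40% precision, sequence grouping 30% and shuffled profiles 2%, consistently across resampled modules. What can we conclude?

The obvious reading is that co-inheritance carries information about shared pathways, and that grouping proteins by function captures more of it than grouping by sequence. Precision is twenty and fifteen times the shuffled baseline, respectively.

Shared ancestry could undermine this, because unrelated proteins can have matching profiles simply by occurring in the same heavily sampled clade. To explain the ranking, though, that effect would have to favour one grouping substantially. Pruning has removed much of the redundancy among close relatives, and both methods use the same 1,393 genomes. Remaining lineage-driven matches between unrelated proteins count as errors against KEGG, so they mostly lower precision. Comparing at equal recall also prevents either method from winning by making only its safest predictions, and the gap survives resampling of modules.

The straightforward reading holds. Both kinds of profile predict pathway membership well above chance, and functional grouping does better on this benchmark by ten percentage points, with about two in five predicted links confirmed by KEGG.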